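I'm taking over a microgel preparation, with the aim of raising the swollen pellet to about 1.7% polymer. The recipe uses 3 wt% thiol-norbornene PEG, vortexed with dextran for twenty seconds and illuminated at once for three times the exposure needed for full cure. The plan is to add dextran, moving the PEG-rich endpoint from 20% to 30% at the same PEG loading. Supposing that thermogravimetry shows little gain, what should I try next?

Most people would blame undercuring, but a threefold margin of exposure makes that unlikely. I should look at the assumption behind the adjustment. It moves the state that the mixture would eventually reach, although we solidify it directly after disturbing it. Moving an equilibrium does little good if the material is trapped before getting there.

In my case the disturbance is the vortex, which apparently homogenizes the phases in part, and the trap is photocuring. Both recipes would present the lamp with the same 3% PEG overall. A flat result would be expected, and I'd be wrong to infer that this chemistry had reached its ceiling. Still more dextran would waste another batch, and might soften the particles by raising the ratio of dextran-rich to PEG-rich volume.

I could let the tube stand, since about 35 minutes can raise polymer content. But an hour can leave almost no pellet, and I don't want to rely on so narrow a window.

The next thing to change is overall PEG, because promptly cured pellets follow it roughly linearly. The response is less than proportional, so simple scaling would undershoot. I'll prepare 2.2, 3.5 and 5.3%, comfortably within the two-phase region and with excess dextran-rich phase, and cure each immediately. After identical washing, swelling and packing, I'll measure polymer fractions and fit a line with an intercept. I expect my target near 5% PEG, but I'll take the recipe from that line.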